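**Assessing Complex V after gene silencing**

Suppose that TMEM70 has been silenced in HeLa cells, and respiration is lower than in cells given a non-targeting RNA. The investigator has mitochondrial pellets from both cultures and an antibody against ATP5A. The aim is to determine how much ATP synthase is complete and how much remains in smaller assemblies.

The most important choice is how the complexes acquire their charge. Blue-native PAGE uses Coomassie G-250, which can break some ATP synthase into F1 and Fo, imitating the defect under investigation. The extent is poorly quantified, and detergent controls that retain the dye cannot rule it out. The appropriate primary method is high-resolution clear-native PAGE, which uses detergent micelles instead.

Solubilise both pellets on ice at the same ratio of dodecyl maltoside to protein, starting within 1–2.5 g per gram. Clear the extracts and add glycerol and Ponceau S. Run a 3–12% gel at 4°C with 0.05% sodium deoxycholate and 0.02% dodecyl maltoside in the cathode buffer. All solutions must be free of Coomassie, and the front must stay on the gel.

After immunoblotting, calculate the semi-quantitative assembled fraction by dividing the holoenzyme signal, near 610 kDa, by the lane's total ATP5A. The non-targeting control should contain little F1 near 390 kDa. Cells lacking mitochondrial DNA show where true subassemblies migrate, while running one extract with and without dye tests for artificial release.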